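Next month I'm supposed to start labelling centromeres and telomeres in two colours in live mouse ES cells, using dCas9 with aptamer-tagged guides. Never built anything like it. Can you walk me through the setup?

Use three components: nuclear dCas9, guides carrying MS2 or PP7 hairpins, and the matching coat proteins, such as nuclear MCP-Halo and PCP-GFP. The CRISPRainbow and CRISPR-Sirius plasmids on Addgene are good starting points.

Target telomeric repeats with the MS2 guide and minor satellite with the PP7 guide. Major satellite is brighter but marks pericentromeric chromocentres.

Integrate the proteins by piggyBac under CAG or EF1a, since ES cells silence CMV. Sort dim cells, because excess coat protein hides spots, then add the guides.

Image 48 hours later on laminin-coated glass, ideally by spinning disc, after 15 minutes with 100 nM JF646 Halo ligand and a wash. Expect dozens of spots per colour. Test each guide alone, include a non-targeting control, and confirm by FISH.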